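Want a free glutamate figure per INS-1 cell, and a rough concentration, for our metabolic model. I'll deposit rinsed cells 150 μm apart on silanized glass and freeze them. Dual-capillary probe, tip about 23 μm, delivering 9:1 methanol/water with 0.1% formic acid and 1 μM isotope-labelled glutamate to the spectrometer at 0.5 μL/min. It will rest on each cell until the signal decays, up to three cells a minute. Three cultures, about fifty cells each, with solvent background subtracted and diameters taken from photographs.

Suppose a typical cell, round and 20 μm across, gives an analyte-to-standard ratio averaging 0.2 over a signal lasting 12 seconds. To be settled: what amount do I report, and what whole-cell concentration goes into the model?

The standard arrives at 1 μM × 0.5 μL/min, or 500 fmol per minute, so 100 fmol passes in 12 seconds. A mean ratio of 0.2 then corresponds to 20 fmol of glutamate, provided the standard signal is reasonably steady across the peak. The labelled compound shares the analyte's ionization suppression, so if the final number were wrong, I would look at steps the standard never experiences.

One is extraction. Glutamate left on the slide or carried into the next cell's signal would escape solvent subtraction. However, freezing disrupts the membrane, free glutamate at this level dissolves readily in acidified aqueous methanol, and 100 nL of solvent is over twenty thousand cell volumes. You also wait for the signal to decay, have about eight seconds between signals at your fastest pace, and space cells far beyond the tip's width. A twofold error would require half the glutamate to stay behind without producing a visible tail, which is unlikely. Revisiting a few sampled spots would confirm this.

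The other is the conversion to volume. A 20 μm sphere holds about 4.2 pL, but a cell that has flattened on the glass holds less than its outline suggests. A hemisphere of that width would double the concentration, while a 10% diameter error shifts it by roughly 30%. For round cells photographed before freezing or drying, the spherical approximation is adequate for the rough figure you want, and none of this affects the amount.

Report about 20 fmol of free glutamate per cell, and put about 5 mM into the model (20 fmol divided by 4.2 pL is 4.8 mM). That is a physiologically reasonable value. Label it as a whole-cell average across compartments, and calculate each cell's concentration from its own diameter before summarizing by culture.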